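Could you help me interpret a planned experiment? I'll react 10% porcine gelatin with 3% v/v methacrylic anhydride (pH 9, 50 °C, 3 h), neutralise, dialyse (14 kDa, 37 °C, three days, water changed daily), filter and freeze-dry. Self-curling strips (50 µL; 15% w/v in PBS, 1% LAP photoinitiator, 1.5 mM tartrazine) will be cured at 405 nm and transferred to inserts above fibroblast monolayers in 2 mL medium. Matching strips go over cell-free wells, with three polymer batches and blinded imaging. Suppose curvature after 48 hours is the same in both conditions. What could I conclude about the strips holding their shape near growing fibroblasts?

The comparison depends on the fibroblasts staying healthy, so consider what could leach from the strips. Each is diluted about 40-fold by the medium, so even complete release gives only roughly 0.025% LAP and 40 µM tartrazine, levels fibroblasts generally tolerate in a dark incubator. Methacrylic acid is largely removed by dialysis, and any remainder is diluted too. The cells should grow normally.

Matching curvature across three batches would therefore mean that nearby fibroblasts, through their secretions and changes to the medium, had no detectable effect on shape. Over 48 hours without direct contact, the strips hold their curvature as well near growing fibroblasts as in medium alone.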